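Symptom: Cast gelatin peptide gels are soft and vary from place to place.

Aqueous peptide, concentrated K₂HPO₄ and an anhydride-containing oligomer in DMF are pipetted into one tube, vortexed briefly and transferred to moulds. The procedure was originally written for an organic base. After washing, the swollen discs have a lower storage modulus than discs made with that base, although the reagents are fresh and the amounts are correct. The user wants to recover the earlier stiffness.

Likely cause: Concentrated phosphate produces a white precipitate where it meets the peptide, probably by local salting out. Mixing redissolves it, but any oligomer already present starts cross-linking the uneven mixture.

Remedy: Clear the precipitate before the oligomer goes in.

1. Add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% (w/v) peptide.
2. Mix thoroughly for at least 30 s, and keep going until the liquid is completely clear.
3. Add 200 µL of 7% oligomer in DMF, vortex for 5 s and fill the mould promptly.

Do not reduce the phosphate because of the cloudiness, since it keeps the amines unprotonated and reactive. Avoid adding it last, too. That order has not been tested separately, but it would leave the precipitate dissolving during the reaction.

Allow roughly three times the former gelation time. Support for this remedy comes from a single formulation, so compare swollen modulus, water content and salt-corrected dry mass with washed organic-base controls. If the discs remain weak, first check that the premix really cleared.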